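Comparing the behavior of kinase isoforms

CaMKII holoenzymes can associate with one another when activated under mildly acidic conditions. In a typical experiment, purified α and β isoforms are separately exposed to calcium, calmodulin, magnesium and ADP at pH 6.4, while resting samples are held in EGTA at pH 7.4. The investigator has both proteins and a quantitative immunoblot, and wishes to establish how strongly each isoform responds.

Collect the reaction products at 100,000 × g for 30 min at 4 °C. The customary 16,000 × g is sufficient for α, but leaves so many β clusters behind that β can appear unresponsive. Its longer linkers may yield smaller or less compact assemblies, although this is inferred from pelleting.

The stock must be prepared for this force. Before induction, remove existing aggregates at 100,000 × g for 45 min at 4 °C. Afterward, spin equal volumes of induced and resting samples, measure pellet (P) and supernatant (S), and report P/(P + S) for each, together with their ratio.

Some free holoenzyme will also sediment. That cost is acceptable because the resting sample measures it, whereas no calculation restores clusters that never reached the pellet. If resting samples mostly pellet, recheck the stock and shorten the run.

Expect a weaker response from β even under these conditions. Include parallel reactions at 16,000 × g to distinguish large clusters, which appear at both forces. The higher force is a working choice, and finding an optimum would require testing others.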